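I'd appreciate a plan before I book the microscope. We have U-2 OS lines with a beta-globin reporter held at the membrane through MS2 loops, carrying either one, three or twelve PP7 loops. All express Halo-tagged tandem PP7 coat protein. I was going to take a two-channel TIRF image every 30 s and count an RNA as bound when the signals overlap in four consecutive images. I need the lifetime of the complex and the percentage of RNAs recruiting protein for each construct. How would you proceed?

The protein signal at a single loop comes from a succession of short visits. A molecule arrives, stays for a roughly exponential time averaging about 3.6 s, and leaves, and many RNAs are visited repeatedly. Nobody knows why it leaves so soon given its reported affinity. Images 30 s apart will miss most visits, overlap in successive images need not be the same molecule, and your four-image rule could fail a working construct. I would run two experiments.

For lifetime, take only the one-loop line. Label with about 1 nM JFX-646 Halo ligand and stream 100 ms exposures, checking in a pilot that ordinary visits occupy several frames. Go faster if they don't. Assign on and off states and analyse the on durations. The off durations reflect protein concentration too, so they will not give you affinity on their own.

Make sure the RNA is still there when the protein disappears. Repeat across an eightfold span of laser power, and add a loop variant that binds about tenfold more weakly. In this system you should see little effect of power and shorter stays on the variant, which lets you report an approximate residence time. Should higher power shorten the stays, lower it and report a lower bound.

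For recruitment, label all three lines with 100 nM ligand. Collect 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. An RNA counts if it has at least one colocalisation lasting 8 s or longer. Include a line without PP7 loops, which should score close to zero. Expect about half to count with one loop, 80% with three and 95% with twelve. Those are shares of RNAs, not of time bound. Short dwell alone doesn't explain the one-loop negatives, which appear not to bind at all.

Drop the four-image rule, and use the 8 s criterion for recruitment only, because it would remove about 89% of the visits from your lifetime data.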